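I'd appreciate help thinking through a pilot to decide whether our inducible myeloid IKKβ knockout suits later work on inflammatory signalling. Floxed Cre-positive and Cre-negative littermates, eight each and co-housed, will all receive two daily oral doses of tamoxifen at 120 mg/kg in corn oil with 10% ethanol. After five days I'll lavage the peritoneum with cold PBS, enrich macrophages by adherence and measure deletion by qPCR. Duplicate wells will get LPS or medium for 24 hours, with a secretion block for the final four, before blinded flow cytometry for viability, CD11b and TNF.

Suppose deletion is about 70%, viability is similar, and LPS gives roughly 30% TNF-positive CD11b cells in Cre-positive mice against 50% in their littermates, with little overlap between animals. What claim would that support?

Tamoxifen sends the inducible Cre into the nucleus, where it excises the floxed sequence, and the existing IKKβ protein then decays. LPS signals through TLR4 and IKKβ to release NF-κB and drive TNF production, so depleted macrophages should respond less well. Your secretion block captures the TNF they make between hours 20 and 24.

Tamoxifen can itself affect macrophages, and some may remain five days after these doses. To create your difference, though, it would have to act unequally on the two groups. Both receive the same drug and vehicle on the same schedule, and they are co-housed littermates. It might move the control response away from that of an untreated mouse, but that shift is already included in the 50% you are comparing against. It also has no bearing on how qPCR measures loss of the floxed sequence.

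The result would therefore support the claim that inducing this knockout gives substantial, partial deletion in peritoneal macrophages and reduces their TNF response to LPS at the time measured. The fall is 20 percentage points, or 40% in relative terms. With eight mice per group, blinded analysis and little overlap, that is convincing, and similar viability argues against cell death as the explanation. Average the duplicate wells and analyse the mouse as the unit.

The remaining response is unsurprising. Roughly 30% of the floxed alleles are intact, and recently deleted cells may retain some protein, so you would not expect TNF to disappear. That would be a successful pilot and a good reason to take the model into your signalling work, describing it as a partial loss of IKKβ function.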